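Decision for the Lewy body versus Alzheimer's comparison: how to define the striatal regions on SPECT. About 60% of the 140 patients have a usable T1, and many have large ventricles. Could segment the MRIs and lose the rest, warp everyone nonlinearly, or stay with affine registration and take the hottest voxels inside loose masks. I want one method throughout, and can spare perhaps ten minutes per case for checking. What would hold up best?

I'd stay with affine registration and hottest voxels inside loose masks. It keeps all 140 patients and tolerates displaced striata, whereas requiring MRI risks selection bias and nonlinear SPECT warping can distort the very loss you're measuring.

Make putamen binding your primary outcome, since large ventricles affect the caudate most. Average a volume of, say, 4 to 5 mL per putamen multiplied by DET^0.6, where DET is the native-to-template affine determinant. Registration leaves small heads with oversized striata, so a fixed volume inflates their ratios, which matters if your groups differ in sex mix. Keep the caudate outside the mask because surviving uptake attracts the selection. Keep the occipital reference clear of ventricles and widened sulci, as CSF inflates ratios.

Spend your ten minutes checking overlays blind to diagnosis, shifting masks by prespecified rules. Then use the roughly 84 T1s to check that the group difference survives MRI-defined regions and adjustment for ventricular and intracranial volume.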